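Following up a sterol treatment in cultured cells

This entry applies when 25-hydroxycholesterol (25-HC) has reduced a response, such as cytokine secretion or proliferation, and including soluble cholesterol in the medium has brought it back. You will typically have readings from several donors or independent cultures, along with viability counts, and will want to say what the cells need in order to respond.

The rescued wells contain both sterols, and nobody has checked that 25-HC still represses SREBP-2 targets there. Feedback predicts continued repression, but soluble cholesterol can restore their expression. Even full rescue therefore does not establish a shortage.

1. Run vehicle, 25-HC, cholesterol and both within each donor or culture. The combination matters most, because the conclusion rests on it.
2. Measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR to see whether repression survives. Calculate 2^(−ΔCt), where ΔCt is target Ct minus reference Ct, and divide by the matched vehicle value to remove baseline differences.
3. If transcripts remain low during rescue, report probable bypass, since the response returned despite repression.
4. If they recover, report that cholesterol counteracted 25-HC. Keep intermediates under consideration, because cholesterol supply, resumed synthesis and neutralisation of 25-HC all fit.
5. Titrate atorvastatin around 5 µM, with and without 250 µM mevalonate, to test the pathway independently.
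6. Assay cellular cholesterol before writing "depleted", because transcripts cannot show that.

Repeat the comparison for each cell type, formulation and culture length, since its outcome may differ.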